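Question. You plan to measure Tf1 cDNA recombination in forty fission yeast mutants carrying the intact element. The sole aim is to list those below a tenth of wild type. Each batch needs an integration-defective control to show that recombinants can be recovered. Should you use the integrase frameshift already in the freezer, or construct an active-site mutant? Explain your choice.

Model answer. The frameshift removes an entire protein to stop one reaction, and such changes often abolish other functions too. That happens here, because integrase assists recombination independently of catalysis. A frameshift yields about 45% of wild type, against about 67% for stable, inactive integrase. If it defined the score expected from a pure integration block, mutants a third short would be misclassified as integration-specific.

That error requires the control to set the threshold. Here the threshold is fixed at a tenth of wild type, and either control would give recombinants well above it. The list would be identical whichever was chosen. Use the existing frameshift, count recombinants per viable cell, and list the mutants below 0.10 of wild type.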